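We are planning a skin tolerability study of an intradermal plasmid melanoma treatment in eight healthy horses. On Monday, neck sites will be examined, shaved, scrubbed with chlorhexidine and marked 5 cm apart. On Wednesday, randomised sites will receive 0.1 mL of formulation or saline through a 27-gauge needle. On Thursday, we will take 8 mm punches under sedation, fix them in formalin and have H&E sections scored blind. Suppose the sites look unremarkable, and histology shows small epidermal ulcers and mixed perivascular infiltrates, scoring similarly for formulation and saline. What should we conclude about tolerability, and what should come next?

Matching scores would not establish tolerability here, because the saline sites are injured too. A tenth of a millilitre of saline can cause slight oedema and a few inflammatory cells, but it should not ulcerate skin. Something common to both treatments would be producing the very changes you are scoring, and could conceal a modest formulation effect.

The needle is an obvious candidate, but it is only 0.4 mm wide in an 8 mm punch. It should leave one narrow track that many sections would miss, so it explains recurrent or scattered ulcers poorly. Spread between sites is unlikely when blebs about a centimetre wide lie 5 cm apart. Biopsy handling can tear epidermis, but cannot produce an established infiltrate in the minutes before fixation. Insect bites or background dermatitis could contribute perivascular cells, though they would hardly ulcerate site after site.

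Shaving and scrubbing, however, cover the whole sampled surface. The epidermis of a horse's neck is only a few hundredths of a millimetre thick, so a razor can breach it without obvious injury, and chlorhexidine scrubbing may aggravate that. Monday to Thursday allows just three days, when abrasions could still be closing and their inflammation would persist. Preparation is therefore my leading explanation, although without uninjected skin you cannot prove it. Ulcers away from the needle track, with crusts and regenerating edges, would fit that reading.

You can report no visible reaction at 24 hours, with microscopic tolerability unresolved. Repeat the comparison on fresh neck skin, replacing the shave and scrub with clipping that leaves short stubble and a gentle rinse. Include one identically prepared, uninjected site per horse in the blind scoring, so that any remaining damage can be assigned to the preparation or the injection. Once the controls have intact epidermis, the difference between formulation and saline will be interpretable.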